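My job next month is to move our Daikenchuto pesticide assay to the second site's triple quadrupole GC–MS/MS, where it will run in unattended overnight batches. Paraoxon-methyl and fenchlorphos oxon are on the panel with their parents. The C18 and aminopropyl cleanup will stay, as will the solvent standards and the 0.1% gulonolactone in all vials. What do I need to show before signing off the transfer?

I could compare results between sites, but they could agree and both be wrong. With this matrix, cleanup and protectant, those two oxons come out about twofold low against solvent standards. My instinct that matrix boosts oxons, making errors conservative, fails here. Tight replicates and correct ion ratios won't alert me either, and I have no grounds to assume another instrument removes the bias.

So I need a known amount in real extract on the receiving system. I'll finish a blank extract, set some aside, and spike the rest at the residue limit. Solvent gets an identical spike, and both get gulonolactone. They should wait as long as vials normally will on the overnight tray. Then I'll inject extract and solvent in turn until I have three of each, subtract the unspiked signal, and express the extract mean as a percentage of the solvent mean.

Under 70%, the solvent curve is out for that compound. From 70 to 120%, with relative standard deviation no higher than 20%, it stays only if spikes added before extraction do equally well against fresh standards. Anything else I'll look into. This tells me whether there's bias, though not where it comes from.

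For failures, I'll start with calibrants in blank extract and hold standard addition in reserve. I'll stagger preparation so calibrants and samples wait equally long. I can't take either fix on trust, since neither is established for this loss. Separately prepared pre-extraction spikes must meet those same limits over the whole reporting range. I'll watch the region around a tenth of the limit, where a curve in matrix can lose linearity.

The parents can stay on solvent calibration if they pass, but their sums depend on the oxons. I'll sign when both oxons have a verified calibration on the receiving instrument.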